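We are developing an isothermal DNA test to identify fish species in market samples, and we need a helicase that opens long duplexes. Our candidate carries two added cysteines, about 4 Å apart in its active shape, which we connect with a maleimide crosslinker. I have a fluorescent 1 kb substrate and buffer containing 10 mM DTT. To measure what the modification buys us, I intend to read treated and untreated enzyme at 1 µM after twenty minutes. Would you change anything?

Yes, plan for your untreated enzyme to be highly active too. Its cysteines can oxidize to a disulfide that holds the active shape even in your buffer, making locking look useless.

1. Try 10–500 nM enzyme and read within the first minute. At 40 base pairs per second, your substrate takes about 25 seconds after loading. If it is blunt, you may need single-stranded DNA binding protein.

2. Make a dependable reference by reducing thoroughly, removing the reductant and immediately adding bismaleimide, which needs free thiols.

3. Most importantly, test this reference, untreated enzyme and wild type at 0, 10, 25, 50, 100 and 150 mM fresh DTT. A decline in untreated enzyme alone suggests unlocking, while a shared decline suggests general inhibition.

4. Adopt the mildest treatment at which the untreated-to-reference ratio settles at its minimum, and maintain that DTT level throughout both assays. If your readout cannot tolerate it, use a matched single-cysteine variant as the baseline.

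Unlocking may take upwards of 50 mM. Support for that figure is limited to one enzyme in an assay normally run hot, so titrate at your working temperature.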